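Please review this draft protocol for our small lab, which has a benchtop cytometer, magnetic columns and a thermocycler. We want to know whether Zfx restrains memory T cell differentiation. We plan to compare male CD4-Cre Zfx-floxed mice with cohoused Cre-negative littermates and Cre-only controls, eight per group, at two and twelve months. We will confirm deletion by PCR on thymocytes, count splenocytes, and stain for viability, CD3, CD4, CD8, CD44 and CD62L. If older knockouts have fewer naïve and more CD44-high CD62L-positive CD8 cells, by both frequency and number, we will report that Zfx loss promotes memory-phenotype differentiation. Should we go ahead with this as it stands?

Your controls handle several concerns well. Cre can itself affect T cells, but the Cre-only group covers that. Cohoused littermates limit microbiota and background differences, age matching accounts for the normal accumulation of memory-phenotype cells, and absolute counts show whether a rise in frequency merely reflects naïve cell loss.

The harder problem is that Cre deletion also sets up a competition between deleted cells and the few that escape it. Zfx supports survival and self-renewal in other blood lineages, and my recollection is that peripheral T cells also need it for maintenance and proliferation. If deleted naïve cells dwindle, the remaining cells gain access to more IL-7 and IL-15. CD8 cells proliferating under those conditions characteristically become CD44-high and CD62L-positive. Over twelve months, rare cells with intact Zfx could therefore produce your entire predicted result, in both frequency and number.

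Thymocyte PCR would miss this, because it mostly samples newly generated double-positive cells, before any peripheral competition. Nearly complete deletion there is compatible with a largely undeleted memory pool in the spleen. Having only one allele to delete in males does not eliminate escape, and the two-month comparison will not settle it, since both explanations predict an effect that grows with age.

As it stands, the protocol risks crediting Zfx loss for the behaviour of cells that still have Zfx, so I would change the deletion check before proceeding. At both ages, use your columns to isolate untouched splenic CD8 cells and separate CD44-enriched and depleted fractions, confirming purity on the cytometer. Run PCR for the floxed and deleted alleles alongside known DNA mixtures. A largely floxed memory fraction would point to expansion of escapees. If it is largely deleted, report that Zfx-deficient memory-phenotype cells accumulate, since proliferation in a depleted compartment could still explain this without Zfx directly restraining differentiation.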